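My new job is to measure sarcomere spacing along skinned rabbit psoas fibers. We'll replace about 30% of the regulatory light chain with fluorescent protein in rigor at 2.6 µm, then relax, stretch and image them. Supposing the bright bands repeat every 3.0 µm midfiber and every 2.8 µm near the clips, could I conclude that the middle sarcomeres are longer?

I'm relying on a marker that has to penetrate unevenly packed material, so sheltered sites may be underrepresented. Here light chain can favor the zone near the filament center, outside overlap, probably because it gets in more easily. The evidence is mixed, and for a comparison of zones I'd check densities and use intensity-normalized orientation.

To mislead me, though, the bias would have to change the distance between bands. Overlap is symmetric about the M-line, so extra central label reshapes each band without moving its center.

The conclusion would stand. I'll use the ordinary pixel calibration, average the repeat over a run of sarcomeres in each region, and compare.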